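Whenever mixed sequences are copied or captured, some may come through so poorly that they seem never to have been there.

An evenly mixed pool of synthetic DNA designs, once cloned into bacteria, can yield colonies in which many designs are rare or missing. The reason is unresolved, and picking more colonies recovers few of them.

Likewise, an early panel for counting microRNAs, which are small regulatory molecules, can overlook the most plentiful one in lab-made neurons. Nobody knows why, but quantitative PCR detects it. In both cases, the method creates the absence.

**Worked case**

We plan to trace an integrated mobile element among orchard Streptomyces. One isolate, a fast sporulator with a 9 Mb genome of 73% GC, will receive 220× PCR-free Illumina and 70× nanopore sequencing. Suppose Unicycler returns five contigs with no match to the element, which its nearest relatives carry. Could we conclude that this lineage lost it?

Unicycler's starting graph holds only what Illumina sequencing recovered, much as a plate holds only what survived cloning. Long reads chiefly resolve that graph, so a technical gap could be mistaken for an evolutionary event.

Even tidy hybrids can omit large blocks of genes at extreme GC, probably from uneven short-read recovery. Findings differ among laboratories, so report "not detected in this assembly" until you have checked. Assemble the long reads separately, polish with short reads, and align the assemblies at the nucleotide level. Map raw long reads to a carrier's genome. Infer loss only if both the new assembly and those reads lack the element, ideally with reads joining its flanks.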